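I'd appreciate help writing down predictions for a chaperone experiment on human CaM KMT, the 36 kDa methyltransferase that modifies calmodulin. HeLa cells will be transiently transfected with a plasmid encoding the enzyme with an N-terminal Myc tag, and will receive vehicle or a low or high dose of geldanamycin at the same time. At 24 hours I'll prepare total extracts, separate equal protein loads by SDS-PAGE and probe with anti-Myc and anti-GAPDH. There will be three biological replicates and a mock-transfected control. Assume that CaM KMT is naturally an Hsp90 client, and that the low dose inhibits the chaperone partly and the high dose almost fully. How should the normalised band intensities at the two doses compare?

An Hsp90 client depends on the chaperone to reach or maintain its folded state. Geldanamycin blocks the ATP site of Hsp90, and clients that fail to mature are generally ubiquitinated and destroyed by the proteasome. Because drug and plasmid are added together, essentially all the tagged enzyme is made under inhibition, so no pre-existing pool will mask the effect.

One concern is that the Myc tag could itself confer sensitivity. To account for the loss, it would have to create substantial Hsp90 dependence. However, the epitope is only about ten residues long, has no fold to maintain and lacks the degradation signals of full-length c-Myc. With the enzyme already assumed to be a client, a meaningful contribution from the tag is unlikely.

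Geldanamycin could also reduce plasmid expression or cell health, particularly at the high dose. Equal protein loading and GAPDH normalisation correct for reduced cell numbers, though not for reduced synthesis. Any such reduction would reinforce the expected trend, so it limits how much of the loss can be attributed to degradation without changing the predicted order.

The normalised anti-Myc signal, at roughly 37 to 38 kDa, should therefore be strongest with vehicle, reduced at the low dose and weakest at the high dose, where it may be faint. The exact ratios cannot be predicted, since loss need not be proportional to inhibition. GAPDH should remain approximately constant, and the mock lane should lack the tagged band.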